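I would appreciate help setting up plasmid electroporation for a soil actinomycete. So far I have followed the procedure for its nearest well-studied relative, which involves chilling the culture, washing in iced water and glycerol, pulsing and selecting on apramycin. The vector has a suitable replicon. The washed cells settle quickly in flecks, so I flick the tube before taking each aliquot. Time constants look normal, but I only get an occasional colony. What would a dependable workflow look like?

The most useful first change is to take the washes off the ice. Those flecks are clumps, and cold handling can encourage them even when a close relative stays smooth. A normal time constant describes the sample's electrical behavior and cannot tell you whether DNA reaches the cells.

**Grow the cells.** Seed 100 mL of brain heart infusion, supplemented with 1% glycine and 0.25% Tween 80, with 1 mL of overnight culture. Shake at 200 rpm and 30 °C until the OD600 reaches roughly 1.2. Collect the unchilled culture at 15 °C for 10 minutes at 2,400 × g.

**Keep them dispersed.** Give three washes in room-temperature deionized water, followed by one in room-temperature 10% glycerol, keeping the spin force and duration unchanged. No volume is established, but 50 mL is sensible. Flecks that survive resuspension are your warning sign. Finish in 0.75 mL of 10% glycerol, move the tube to ice and proceed at once, as freezing has not been validated.

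**Pulse and select.** Combine 40 µL with 5–6 µg of vector and deliver 1.25 kV at 25 µF and 100 Ω across a 1 mm gap. After two hours at 30 °C in 400 µL of brain heart infusion, spread on apramycin at 50 µg/mL and wait three to five days.

**Verify the colonies.** A mock transformation without DNA must stay blank. Screen by PCR, and give resistant colonies a second test before rejecting them.

**Check the choice of temperature.** This advice rests on limited experience with one strain, and shielding within clumps is only the likely explanation. On several separate days, divide a culture between iced and room-temperature washes, then match cell density and final chilling. Record microscopic clumping and calculate colonies/(µg DNA × fraction plated). Tune the pulse only after settling this, and expect modest yields even then.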